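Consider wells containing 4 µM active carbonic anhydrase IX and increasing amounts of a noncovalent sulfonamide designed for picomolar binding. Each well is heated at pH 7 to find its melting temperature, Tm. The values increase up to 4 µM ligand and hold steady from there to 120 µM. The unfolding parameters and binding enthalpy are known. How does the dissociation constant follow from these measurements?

At Tm, half the protein is unfolded. With unfolding constant Ku, total ligand Lt and total protein Pt, mass balance gives

Kd(Tm) = Lt/(Ku − 1) − Pt/(2Ku).

Constant Tm fixes Ku, so surplus ligand merely inflates the calculated Kd. Equilibrium has apparently failed, perhaps through slow dissociation. Therefore, referencing Ku to the ligand-free Tm, solve only at 4 µM and extrapolate to the reporting temperature using the binding enthalpy.

Because this choice is empirical, remeasure with binding weakened at pH 5. Multiply each Kd by the fractions of deprotonated sulfonamide and zinc-water enzyme. Roughly twofold agreement between these intrinsic constants supports the estimate.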